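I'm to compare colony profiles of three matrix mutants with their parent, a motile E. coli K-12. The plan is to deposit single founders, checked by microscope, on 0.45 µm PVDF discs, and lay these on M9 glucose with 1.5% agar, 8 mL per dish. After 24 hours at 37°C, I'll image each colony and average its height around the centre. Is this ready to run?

Unequal feeding is the obvious concern, but with the same volume in every dish, agar depth shouldn't differ.

What bothers me more is that we rely on one material to hold something still, and then put that thing on a different material. A restraint that works by contact can't be assumed to work through a spacer. The top layer sets the conditions, however carefully the bottom one was chosen.

Our restraint is stiff agar, and our spacer is the PVDF. These cells never touch the gel, and they can still use their flagella on the filter, plausibly in a thin film of liquid. By 24 hours the colonies will be lopsided, each in its own way. Averaging around the centre will blend unlike directions into a smooth curve that describes none of them. A mutant with slightly altered curvature could disappear in the scatter, and I'd report that its gene does nothing to shape.

So it isn't ready, because 1.5% agar doesn't immobilize E. coli on a membrane. I'll delete the flagellin gene, *fliC*, from the parent, rebuild all three mutants in that background, and use the ΔfliC parent as the control. That gives reproducible, axially symmetric colonies. The phase-variable adhesin genes *flu* and *fimA* can stay, since removing them is unnecessary and might itself change shape. Before the full run, I'll image the original and ΔfliC parents at 24 hours, and confirm that the latter has circular outlines and matching height profiles in all directions.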